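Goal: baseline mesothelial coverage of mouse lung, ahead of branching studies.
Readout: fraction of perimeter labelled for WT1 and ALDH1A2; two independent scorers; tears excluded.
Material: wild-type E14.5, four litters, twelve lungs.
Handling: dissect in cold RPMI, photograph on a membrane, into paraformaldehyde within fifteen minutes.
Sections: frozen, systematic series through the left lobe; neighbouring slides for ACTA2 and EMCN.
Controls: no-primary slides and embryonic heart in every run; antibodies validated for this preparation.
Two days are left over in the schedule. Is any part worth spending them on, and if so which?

At E14.5 the mesothelium is a thin sheet on the very outside of the lung, so it meets every instrument and surface first. It is lifted from the chest into cold RPMI, rests on a membrane for a photograph, and reaches fixative within a quarter of an hour. That is too brief and, for much of the time, too cold for cells to migrate away or appreciably turn over WT1 and ALDH1A2. Prolonged culture could change the surface, but these lungs never get that far.

Physical damage is the more plausible risk. Forceps could nick the sheet, or a patch could cling to the membrane. However, a short rest while wet with medium gives little opportunity for drying or attachment, and you already exclude tears. A subtle scuff might escape that rule, but nothing here suggests losses large enough to justify a separate handling comparison, which would also need more embryos.

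After freezing, the same edge has to survive the blade and the washes. Section edges can lift or collect nonspecific stain, which matters when the perimeter is your measurement. The no-primary slides address secondary antibody background and autofluorescence, while the epicardium of the embryonic heart shows in every run that a comparable thin surface layer can be retained and labelled. With the antibodies already validated for this preparation, another titration would tell you little.

Finally, the section reaches the scorers. WT1 is nuclear, so an intact sheet has gaps between positive nuclei, but cytoplasmic ALDH1A2 helps bridge them, and independent scoring will expose ambiguous stretches. Neighbouring ACTA2 and EMCN slides help place smooth muscle and vessels relative to that edge. The systematic series prevents anyone favouring attractive sections, and twelve lungs across four litters give a reasonable descriptive baseline for the left lobe, with some view of variation between litters.

I don't see a part where two more days would be likely to change the result or how you read it. Run the protocol as written and give the spare time to the branching studies.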